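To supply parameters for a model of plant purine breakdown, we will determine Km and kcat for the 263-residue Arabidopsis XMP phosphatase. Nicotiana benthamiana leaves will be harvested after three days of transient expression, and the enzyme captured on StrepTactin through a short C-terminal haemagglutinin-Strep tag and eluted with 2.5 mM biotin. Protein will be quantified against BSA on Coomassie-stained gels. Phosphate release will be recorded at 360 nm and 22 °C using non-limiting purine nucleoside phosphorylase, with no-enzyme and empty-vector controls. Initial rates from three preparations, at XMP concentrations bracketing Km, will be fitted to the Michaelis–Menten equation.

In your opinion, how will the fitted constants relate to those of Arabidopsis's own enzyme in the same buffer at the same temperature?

The enzyme will be made in plant cells, so its folding and processing should resemble those in Arabidopsis. StrepTactin capture and biotin elution are gentle, and the controls account for background phosphate and co-purifying host phosphatases. With the coupling enzyme in excess, the initial rates will reflect XMP hydrolysis, and concentrations bracketing Km will constrain both fitted parameters.

The main difference from the native protein is the C-terminal tag. To distort the kinetics, it would have to obstruct the pocket, hinder its closure or disrupt folding or assembly. In haloacid dehalogenase-type phosphatases such as this one, catalysis depends on internal motifs of the core domain, and substrate recognition largely on the cap. The free C-terminus normally takes no part. A short, flexible extension is therefore unlikely to matter, and nothing described suggests an exception.

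Km does not depend on knowing the enzyme concentration, whereas kcat inherits the ordinary uncertainty of Coomassie quantification against BSA, roughly tens of percent. That is usually acceptable for a pathway model, and the three preparations will show how reproducible the activity is.

I expect both fitted constants to approximate those of Arabidopsis's own enzyme in the same buffer at 22 °C, with Km the more tightly determined. They are suitable parameters for the model.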